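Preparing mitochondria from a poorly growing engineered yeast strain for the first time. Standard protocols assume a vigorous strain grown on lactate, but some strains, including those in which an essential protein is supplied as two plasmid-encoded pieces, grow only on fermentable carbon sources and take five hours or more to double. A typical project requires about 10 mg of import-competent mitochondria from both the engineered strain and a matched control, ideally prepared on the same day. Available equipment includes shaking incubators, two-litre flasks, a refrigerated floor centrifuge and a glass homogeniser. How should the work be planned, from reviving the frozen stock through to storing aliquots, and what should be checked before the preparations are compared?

Grow both strains in the same medium, preferably 2% galactose if tolerated, since glucose represses mitochondrial biogenesis. For a two-plasmid strain, select for both markers at every stage, including the final overnight culture, and give the control both markers too. Viability alone is not enough: overlapping pieces can probably recombine into an intact gene, and full-length protein can return overnight in rich medium, masking defects. Allow two weeks, including a one-litre pilot to measure doubling time and yield.

1. Revive on selective glucose plates for four to six days at the permissive temperature.
2. Budget 6 to 8 litres per strain, at 600 mL per flask, expecting roughly 1 mg of mitochondria per gram of cells.
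3. Inoculate from growing precultures, staggering the control. At five hours per doubling, OD600 0.05 reaches 0.8 in 20 hours. Stay in log phase, adding volume if needed.
4. Harvest, weigh and incubate in 100 mM Tris sulfate pH 9.4 with 10 mM DTT for 20 minutes at 30°C.
5. Digest with Zymolyase 20T (3 mg/g) in phosphate-buffered 1.2 M sorbitol for 30 to 45 minutes, checking each strain for lysis in water.
6. Wash, then homogenise with 15 strokes in ice-cold, buffered 0.6 M sorbitol containing EDTA, BSA and PMSF.
7. Clear at 1,500 and 3,000 g for five minutes each, then pellet at 12,000 g for 15 minutes.
8. Snap-freeze single-use aliquots at 10 mg/mL in 250 mM sucrose, 10 mM MOPS pH 7.2 and 1 mM EDTA. Store at -80°C.

Before comparing, check harvested cells for revertants and mitochondrial DNA loss, then blot for both fragments and loading markers. Discard split-strain preparations containing full-length protein. Test protease protection, membrane potential and linear import, because weak potential mimics a specific import defect.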